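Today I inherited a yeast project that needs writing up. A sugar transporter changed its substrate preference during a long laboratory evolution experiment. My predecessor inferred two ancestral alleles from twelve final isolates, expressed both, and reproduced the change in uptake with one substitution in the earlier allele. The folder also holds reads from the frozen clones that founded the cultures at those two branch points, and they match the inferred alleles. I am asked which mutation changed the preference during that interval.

Twelve isolates make a small tree, so I should think about where the timing comes from. When ancestors are known only through a few descendants, a useful residue that appeared repeatedly in later lines can be mistakenly assigned to their common stem. An uptake assay would not reveal that, because the residue works whenever it arose. In that position I would want many more descendants before making a historical claim.

These ancestors, though, were frozen and sequenced. The earlier founder lacks the substitution and the later founder has it. Its appearance within the interval is an observation, and adding final isolates could not move it to a later date.

I can go straight to the usual comparison. I will plot uptake of each sugar for the earlier allele, the single mutant and the later allele, accounting for transporter expression and showing the variation among replicates. I will cite the founder reads for timing and the mutant for effect, and identify this substitution as the cause of the changed preference.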